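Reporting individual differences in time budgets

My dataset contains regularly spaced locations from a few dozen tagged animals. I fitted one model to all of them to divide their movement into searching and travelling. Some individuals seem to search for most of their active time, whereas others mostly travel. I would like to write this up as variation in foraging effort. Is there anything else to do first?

Refit the pooled data with a three-state hidden Markov model covering focused search, broad search and transit, and compare it with your two-state version. A lone search state can push wide, winding searches into transit, far more for some animals than others. Your "travellers" may simply search more broadly.

Map both sets of labels, since BIC alone tends to favour extra states. Adopt the third if it is coherent and leaves transit fast and directed. Then total each animal's two search states and check whether your differences remain. Feeding itself still needs independent confirmation.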